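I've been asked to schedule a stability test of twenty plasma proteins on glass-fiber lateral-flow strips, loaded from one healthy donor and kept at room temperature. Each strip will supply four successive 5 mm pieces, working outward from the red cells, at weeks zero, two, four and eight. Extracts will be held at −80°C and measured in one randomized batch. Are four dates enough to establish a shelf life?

Instrument drift is the obvious worry, but a single randomized batch keeps it from tracking storage time. What does track time is the part of the specimen being used. Whenever groups are drawn from unlike parts, the contrast between those parts is credited to the treatment.

Fly researchers meet this with slow-growing cells that cover less of the developing wing in males than in females, for reasons unknown. A batch that happens to be rich in females can look like a rescue.

My pieces are unlike too. Recovery per area is highest against the red cells, drops by over a third in the next piece, and declines gently to about half by the fourth. That is also unexplained. Perfectly stable proteins would trace a convincing decay curve, and I'd reject storage conditions that work.

Extra dates won't fix this, but separate strips will. I'll allot three to each date, twelve in all, plus spares to map our device. From each I'll discard the first 5 mm of plasma and extract a single piece from 5 to 20 mm. I'll remove strip-wide offsets by normalizing to total protein within each date's triplicate, since normalizing across dates could hide a real general loss.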